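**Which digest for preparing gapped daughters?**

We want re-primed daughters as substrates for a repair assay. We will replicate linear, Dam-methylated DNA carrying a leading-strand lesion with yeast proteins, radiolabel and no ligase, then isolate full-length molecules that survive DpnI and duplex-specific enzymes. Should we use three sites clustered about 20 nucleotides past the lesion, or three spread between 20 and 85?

**Best answer**

Most people would worry about unreplicated template, but yours is methylated, so DpnI disposes of it.

I would look at how the product is defined: by passing one test. Different molecules that pass together get taken for the expected one. Protein chemists meet this when a six-subunit assembly leaves a sizing column where four subunits should, and seems to confirm the wrong structure.

Your test is escaping cleavage, and some lagging-strand daughters also escape about 20 nucleotides past the lesion. Nobody knows why. Clustering would leave you crediting gapped daughters with repair activity measured on a mixture.

Spread the sites. Cutting out to about 85 nucleotides removes nearly all the contaminant, while re-priming gaps can be longer and survive. You will sacrifice shorter gaps, so compare the nearest enzyme, the nearest two and all three. Don't certify the preparation by cutting far downstream, where lagging-strand daughters are also duplex. Run a native gel with a denaturing second dimension, and take the shortest window giving stalled and restart strands without Okazaki fragments.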